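What if your control is doing some of the treatment's work?

Poorly soluble anti-infective drugs are often given to mice in DMSO and polyethylene glycol. These solvents can curb bacteria and inflammation on their own. Animals given solvent alone are then already partly treated, and a useful drug has less room to show its worth.

Fly neurobiologists block a neuron's output with a protein that stops transmitter release, then compare its branches with those of neurons carrying a disabled copy. That copy can alter branching slightly too, possibly because some activity survives, and a subtle effect may vanish in the comparison.

Both baselines have already travelled in the direction being measured.

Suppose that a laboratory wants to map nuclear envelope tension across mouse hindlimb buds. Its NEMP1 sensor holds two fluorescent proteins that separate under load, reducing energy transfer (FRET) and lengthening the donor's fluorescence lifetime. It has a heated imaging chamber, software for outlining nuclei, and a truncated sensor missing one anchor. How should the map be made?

Like the solvent and the disabled protein, the truncated sensor is presumed idle, and whatever it adds to the reading gets deducted from the result. Such controls usually have shorter lifetimes than their sensors, even in embryos. For NEMP1 and nesprin-2G in mouse limb buds, however, they have longer ones, perhaps because truncation changes the module's shape or attachments. Subtraction would give a map of apparently negative tension.

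No untreated animal can supply the true zero here, so map relative tension using the intact sensor, with embryos as replicates. Compare sensor and control means, and check that the control reaches the envelope and stays steady across regions. Add a donor-only construct to define zero FRET. Confirm that relaxing the tissue with a Rho-kinase inhibitor shortens the sensor's lifetime and that stretching lengthens it. Finally, treat the fastest-fading light as probable tissue autofluorescence: estimate its lifetime over the whole field, hold that fixed for each nucleus, and map only the slower signal.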